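A cytometrist would naturally assume that signal which disappears when an antibody is omitted marks that antibody's target. Yet mast cells in older marrow cultures bind antibodies indiscriminately, probably through their granules. The omission control hides this, and they are counted as other cell types. An irrelevant, matched antibody exposes it.

A fly geneticist might likewise trust a behavioral change that is absent from the parent strains. But producing even an unrelated protein in clock cells can redistribute daily activity, possibly by burdening them. In both fields, having nothing in the control makes a general effect appear specific.

The next example concerns a rescue experiment.

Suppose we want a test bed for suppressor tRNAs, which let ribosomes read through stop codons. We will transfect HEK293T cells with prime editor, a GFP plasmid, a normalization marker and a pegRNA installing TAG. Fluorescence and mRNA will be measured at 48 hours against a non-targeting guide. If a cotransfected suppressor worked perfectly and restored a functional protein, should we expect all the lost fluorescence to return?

The non-targeting group corresponds to the tube without antibody and the flies without extra protein. It has nothing stationed at the reporter. The fluorescence gap can therefore include effects of the editor's presence, which reading through a stop has no reason to reverse. Recovery may well be incomplete, making an excellent suppressor look mediocre.

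Directing a nickase to a reporter can lower its protein without creating a stop or reducing mRNA, so the gap tends to overstate how many copies need rescue. An irrelevant guide will not reveal this, since the control must reach the same site. Use the same pegRNA with Cas9 H840A nickase lacking reverse transcriptase, with and without suppressor. Treat its signal as an approximate ceiling for rescue, assuming that nickase and editor cause equal background. Then deep-sequence DNA collected at 48 hours, and take the edited fraction from aligned reads bearing exactly the intended TAG.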